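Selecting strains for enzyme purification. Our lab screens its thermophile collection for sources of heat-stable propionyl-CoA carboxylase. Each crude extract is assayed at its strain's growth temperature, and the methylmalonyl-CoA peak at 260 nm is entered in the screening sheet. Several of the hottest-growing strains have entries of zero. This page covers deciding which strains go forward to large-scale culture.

Dropping the zeros could discard your best source, because hot extracts can hydrolyze methylmalonyl-CoA before it builds up.

1. Reassay with [¹³C]bicarbonate, which marks newly carboxylated product.
2. Target free methylmalonate first, because hydrolysis can prevent any succinate from forming.
3. Dry without hot acid, which decarboxylates malonates, then silylate with MTBSTFA for GC-MS.
4. Subtract about 24% of m/z 289 from 290 to remove natural isotopes. Match retention times, because succinate shares both ions.
5. Retain strains whose label rises over time and requires ATP and propionyl-CoA. Avoid ranking them, because uncalibrated signals are qualitative.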